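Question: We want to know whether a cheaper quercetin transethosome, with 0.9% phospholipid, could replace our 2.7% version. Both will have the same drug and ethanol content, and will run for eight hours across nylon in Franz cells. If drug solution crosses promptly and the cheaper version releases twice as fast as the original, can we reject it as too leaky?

Best answer: Your two samples differ in what they present to a supposedly neutral surface, and incidental sticking depends on both partners. Antibody researchers meet this when adding aromatic groups makes a fragment bind model lipid membranes that carry no target.

Your surface is the nylon. It slows lipid-rich transethosomes far more than lean ones, probably through vesicle association, so you could discard a good substitute because the original looked artificially retentive.

You can't reject it yet. Membranes that pass solution equally well can put vesicles in opposite orders, and slowness relative to solution may be their own doing. Run both products on nylon and prewetted PTFE of equal pore size, about six cells apiece. Compare rate, lag and drug extracted from each membrane with ethanol, then judge the substitute where lag and retention stay low for both.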